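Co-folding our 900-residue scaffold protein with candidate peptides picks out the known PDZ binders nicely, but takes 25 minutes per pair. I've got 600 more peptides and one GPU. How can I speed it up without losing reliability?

Crop the scaffold to its PDZ domain or domains, keeping about 10 to 20 flanking residues and any extensions that pack against the fold. Going from 900 residues to roughly 120 should cut inference time by an order of magnitude or more. At two minutes per pair, 600 peptides would take 20 hours per domain. Choose boundaries from your existing models and PAE plots, and keep tightly packed tandem domains together.

Compute each domain's MSA once and reuse it, with no search for the short peptides, since repeated searches could otherwise dominate the runtime. Run one batch, grouped or padded by length, to avoid recompiling, and skip relaxation. Preserve each peptide's true C terminus, because canonical PDZ binding depends on its free carboxylate.

Before screening, rerun your known binders alongside nonbinders and controls with the last residue changed to aspartate. Check that ipTM and interface PAE still separate them and that binders reach the carboxylate-binding loop. Set new cutoffs, because cropping changes the scores. If separation worsens, restore the neighboring domain. Reduce seeds or recycles only if this same test holds up.

Then screen everything and rerun the best 30 to 50, plus borderline cases, with five seeds. Save the full scaffold for finalists and peptides you suspect bind elsewhere, and confirm your favorites by fluorescence polarization, since confidence scores rank affinity poorly.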